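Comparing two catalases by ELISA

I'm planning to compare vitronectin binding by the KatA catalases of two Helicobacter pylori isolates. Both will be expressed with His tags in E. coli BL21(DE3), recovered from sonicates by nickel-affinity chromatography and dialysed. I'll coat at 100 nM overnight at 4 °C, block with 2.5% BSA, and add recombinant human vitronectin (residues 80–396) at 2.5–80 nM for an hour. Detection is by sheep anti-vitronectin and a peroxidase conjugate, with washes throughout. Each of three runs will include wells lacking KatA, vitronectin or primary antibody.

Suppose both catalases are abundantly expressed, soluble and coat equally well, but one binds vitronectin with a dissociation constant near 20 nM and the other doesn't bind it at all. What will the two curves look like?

My first thought is that the coated protein is a catalase, and the peroxidase readout needs hydrogen peroxide. Any KatA still active on the plastic will compete for that substrate. A well might hold roughly a picomole, which could deplete peroxide quickly if fully active. However, overexpressed catalase is often incompletely loaded with haem, adsorption inactivates much of a coated enzyme, and the usual acidic substrate mixtures are unfavourable to it. Every well in a titration also carries the same amount of KatA, so residual activity should mainly lower the whole curve by a similar factor. To erase the difference, it would have to exhaust the peroxide before appreciable colour formed, which seems less likely than some loss of signal. If colour is weak, I'd develop a fixed amount of conjugate in coated and uncoated wells to check.

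I also wonder about vitronectin sticking to the blocked plastic. That could produce a rising background with either protein, but it would have to rival the specific signal to hide the contrast. With 2.5% BSA and no more than 80 nM vitronectin, I expect it to be modest, and the wells lacking KatA measure it.

For the shape, I take occupancy as concentration divided by concentration plus 20 nM. At 2.5, 5, 10, 20, 40 and 80 nM, that gives about 11, 20, 33, 50, 67 and 80% of maximum.

I therefore expect the binding KatA to give a rising curve that bends towards saturation, with half-maximal signal around 20 nM and no complete plateau by 80 nM. The other should stay at background, essentially flat after subtraction. Because washing and immobilisation affect the midpoint, I'd report the fitted value as an apparent dissociation constant.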